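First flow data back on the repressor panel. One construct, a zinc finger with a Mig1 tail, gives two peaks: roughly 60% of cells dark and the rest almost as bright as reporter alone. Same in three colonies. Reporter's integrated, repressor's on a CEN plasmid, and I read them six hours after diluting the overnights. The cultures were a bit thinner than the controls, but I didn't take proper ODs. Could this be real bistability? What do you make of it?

My bet is escape from a toxic repressor rather than bistability, which would usually need feedback. A three-finger protein recognises only about nine bases, so the Mig1 tail probably recruits Cyc8-Tup1 to host genes too. That fits the thinner cultures: cells that lose the plasmid gain ground and turn bright. That would recur in every colony, and can happen even under selection.

Sort both peaks and plate on YPD, then replica plate onto selective medium. Without a sorter, plate the mixed culture and score colony fluorescence first. If the bright cells lack the marker, it's loss. If they keep it, rescue and sequence the plasmid to look for a broken repressor.

For the next run, use fresh transformants, maintain selection and record ODs. The lasting fix is to move the Mig1 tail onto TetR, whose 19 bp operator is far more selective, put tet operators in the reporter and integrate the repressor. If you need the zinc finger, integrate it under a weaker or inducible promoter and check growth, since it may still be toxic. I'd pursue bistability only if both peaks survive integration and sorted cells hold their state for generations but can switch back.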